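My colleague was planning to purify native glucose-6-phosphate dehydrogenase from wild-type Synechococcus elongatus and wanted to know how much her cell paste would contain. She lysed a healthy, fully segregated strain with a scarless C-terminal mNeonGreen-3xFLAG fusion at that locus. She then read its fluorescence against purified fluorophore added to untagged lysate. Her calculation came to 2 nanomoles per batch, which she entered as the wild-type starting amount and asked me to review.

That entry probably understates the starting material about twofold, which would make her recovery look twice as good as it is. Her standards measure the fusion properly, but S. elongatus tends to hold only half as much of a protein bearing this tag, however clean the edit. She should divide by the fraction retained, about 0.5, and enter roughly 4 nanomoles. That fraction rests on little evidence and may not suit every protein. She can verify it by comparing the enzyme's native peptides in matched tagged and wild-type lysates by mass spectrometry.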